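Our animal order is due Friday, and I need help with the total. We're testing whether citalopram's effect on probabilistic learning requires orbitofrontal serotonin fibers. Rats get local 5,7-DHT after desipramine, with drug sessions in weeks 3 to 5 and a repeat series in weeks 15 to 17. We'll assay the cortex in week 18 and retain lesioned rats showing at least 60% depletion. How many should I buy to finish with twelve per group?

Drop that retention rule before ordering, because it could reject nearly every lesioned rat. Orbitofrontal serotonin can climb from roughly a fifth of sham at three weeks to normal by about three months, so expect no deficit in week 18.

Buy twelve per behavioral group, plus separate lesion and sham groups for assay in week 3. Each needs approximately 16 × (SD/deficit)² + 1 rats, or five assuming a 40-point SD and an 80-point deficit. Add surgical spares. Make the first drug series decisive, since the repeat may test recovered animals.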